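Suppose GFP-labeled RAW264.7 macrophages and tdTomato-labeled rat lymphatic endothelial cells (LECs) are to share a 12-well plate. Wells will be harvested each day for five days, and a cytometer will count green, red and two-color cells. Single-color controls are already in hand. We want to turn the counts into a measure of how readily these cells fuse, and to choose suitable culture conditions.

A fused LEC keeps its red label and gains green, so the natural measure among live single cells is 100 × double-positive cells / all red cells.

The numerator contains true hybrids, engulfment events and measurement background. It is informative only when hybrids are plentiful, which requires both contact and conditions that favor fusion. Ordinary feeding fails the second requirement. In 10% serum, expect a percent or two at most, whereas withdrawal can bring the signal near a third. Why this happens is unproven.

Serum therefore belongs only in the attachment step. Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% serum. After one night, wash three times with calcium- and magnesium-free DPBS. Start the five-day clock on adding low-glucose DMEM with 10 mg/mL bovine serum albumin and no serum or growth factors.

The other two contributions still need checking. Estimate background by mixing monocultures at harvest, and distinguish engulfment by imaging for evenly shared labels and multiple intact nuclei. The result describes fusion capacity under stress and cannot give a tissue rate.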